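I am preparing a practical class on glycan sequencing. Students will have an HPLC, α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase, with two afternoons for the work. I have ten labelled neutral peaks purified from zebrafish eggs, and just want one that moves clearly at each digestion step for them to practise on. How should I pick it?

You will be sorting glycans by their response to selective reagents, which can overlook variants of their targets. That misleads whenever no response is taken to mean no target. Zebrafish egg antennae capped with Galβ1-4Gal resist both your enzymes, for example, and so can be scored as lacking the very galactose they end in.

Some of your peaks may well be capped. But you are asking which ones these enzymes move, and a peak that resists them is unsuitable whatever its structure. The cap cannot make you reject a useful candidate.

Simply digest an aliquot of each with fucosidase and then galactosidase, under class conditions and beside inactive-enzyme controls. Run the HPLC after each step, and choose the most plentiful peak that gives two complete, well-separated shifts.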